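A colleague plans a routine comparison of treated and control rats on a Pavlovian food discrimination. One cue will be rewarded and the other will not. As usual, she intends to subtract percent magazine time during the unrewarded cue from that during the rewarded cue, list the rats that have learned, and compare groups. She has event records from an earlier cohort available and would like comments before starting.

The most valuable change is to analyze and report entries and latency alongside time. Some rats discriminate in how often or how quickly they enter while showing little difference in time, and others discriminate in time but not entries. Her list could therefore exclude real learners. Three measures mean more tests, and they may conflict without telling her which to believe, but they should be her default.

The earlier cohort can tell her whether to add a combined index.

1. Take the late-training trials and extract entries, percent time and reversed latency, which is cue duration minus latency. Give trials without a visit a reversed latency of zero.

2. Calculate every rat's rewarded-minus-unrewarded difference in each measure, once for odd trials and once for even trials.

3. If no disagreement between measures recurs in both halves, retain time as the planned outcome and report the other two with it.

4. If some rats fail to discriminate in the same measure in both halves while succeeding in another, z-score each trial-level measure within each rat, pooling the cues.

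5. Average the three z-scores on each trial. Also run a separate principal component analysis for each rat and take the first component, with its sign set so that larger values mean more responding.

6. Compare how well the two indices separate the cues. Write the simple average into the new analysis plan as a supplement, unless the component does better.

The component does recover learners that individual measures miss, although the best raw measure sometimes does as well or better. Its weights vary from rat to rat, its control of false positives has yet to be demonstrated, and a larger treatment effect might come partly from the z-scoring.

Neither the survival nor the disappearance of a group difference in that component is known to distinguish impaired learning from altered response style. She should go ahead with all three measures, run the odd-even check now, and add an independent test of learning to the design.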